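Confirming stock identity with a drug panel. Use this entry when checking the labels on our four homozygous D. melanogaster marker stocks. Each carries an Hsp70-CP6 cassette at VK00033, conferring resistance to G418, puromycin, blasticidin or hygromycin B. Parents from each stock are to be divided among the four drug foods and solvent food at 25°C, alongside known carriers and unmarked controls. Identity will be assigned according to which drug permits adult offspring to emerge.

1. Give the hygromycin vials their own rack and solvent controls. These hph flies need developmental heat shock for selection, so a correctly labelled stock can fail an entirely unheated panel. Insufficient enzyme from basal expression is the suspected reason.

2. Leave the other three drugs and their solvent controls at 25°C. Uninduced expression protects against them at this site.

3. At 24 hours after setup, put the hygromycin rack in a 37°C bath for 30 minutes. Immerse only three-quarters of each vial, because heat can kill the parents.

4. Return the rack to 25°C and repeat every two days for a week, so that larvae are heated as they develop. Remove all parents and rear for another two weeks.

5. Calibrate doses beforehand on known flies, since background shifts them up to about twofold. For hygromycin, test at least 35 to 65 µg/mL with heat, and choose the lowest dose that kills all non-carriers while sparing carriers.

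6. Compare each count with its matching solvent control, which allows for heat losses. Assign identity from the drug the stock survives.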